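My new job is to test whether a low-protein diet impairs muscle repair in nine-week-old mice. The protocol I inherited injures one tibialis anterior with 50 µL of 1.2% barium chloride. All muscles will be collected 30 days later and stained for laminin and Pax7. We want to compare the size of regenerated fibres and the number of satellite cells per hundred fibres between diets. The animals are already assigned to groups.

I should injure the whole muscle consistently, using the 50 µL as written. Spared fibres would muddy the size comparison, so coverage is my priority.

Volume becomes a worry when cells are sorted, or their first division timed, within about two days of injury. At that stage, 50 µL leaves far fewer satellite cells than 10 µL and makes them divide later. But my only collection is on day 30. Proliferation is similar between those volumes by about day four, and satellite cell behaviour is similar at a month. Reducing the dose would risk uninjured patches to avoid an effect that has faded before I look.

I will therefore inject both diet groups identically, under anaesthesia with analgesia, running the needle along the muscle and dispensing as I draw it back. At harvest I will section several levels and use central nuclei to confirm that the injury reached across the tissue. Then, blind to diet, I will measure regenerated fibre areas and count Pax7-positive cells, treating each mouse as one replicate. The protocol can go ahead unchanged.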